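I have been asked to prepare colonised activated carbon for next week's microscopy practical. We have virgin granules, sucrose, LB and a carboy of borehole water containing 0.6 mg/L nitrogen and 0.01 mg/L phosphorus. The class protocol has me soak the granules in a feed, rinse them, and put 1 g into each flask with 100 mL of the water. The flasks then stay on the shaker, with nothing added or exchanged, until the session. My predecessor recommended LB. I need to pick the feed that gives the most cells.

A hasty switch to sucrose, on the strength of its performance in columns, would leave these cells starved of minerals. Sucrose wins when minerals are added or fresh water keeps passing the granules. Even dilute water can then deliver enough nitrogen and phosphorus over time, and the adsorbed sugar can yield several times more biofilm than LB, peaking briefly near day eight.

Does anything replenish my flasks? The protocol says nothing is added or exchanged. My entire supply is therefore concentration × volume ÷ dry mass, which comes to 0.06 mg nitrogen and 0.001 mg phosphorus per gram. Using 10 mg of sugar carbon would call for about 1.2 mg and 0.26 mg. Even if that demand is generous, I am nowhere close, and shaking for longer brings in no more.

The usual choice is right, because LB carries both missing elements. I will soak the granules in sterile LB, rinse briefly and set up the flasks as written. I will include one with unloaded granules and compare counts after identical sonication.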